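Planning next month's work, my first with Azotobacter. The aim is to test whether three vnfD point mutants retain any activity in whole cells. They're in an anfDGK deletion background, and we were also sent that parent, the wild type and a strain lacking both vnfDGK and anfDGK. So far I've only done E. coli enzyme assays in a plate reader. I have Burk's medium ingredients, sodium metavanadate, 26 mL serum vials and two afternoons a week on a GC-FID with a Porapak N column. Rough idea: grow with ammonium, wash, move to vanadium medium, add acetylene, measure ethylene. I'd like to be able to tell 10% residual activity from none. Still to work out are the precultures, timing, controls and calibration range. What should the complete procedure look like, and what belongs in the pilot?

Plan to delete nifHDK in the mutants, parent and double deletion. Without Mo, the double deletion can match its parent because it accumulates NifDK, possibly carrying the vanadium cofactor. A dead vnfD mutant could therefore look fully active. Pilot the parent against the double deletion, then repeat with nifHDK removed.

1. Passage three times in Mo-free Burk's with 10 mM ammonium acetate and 1 µM vanadate, shaking at 30 °C in acid-washed flasks.
2. Wash mid-log cells twice and resuspend without ammonium at OD600 0.5. Compare 4, 8 and 16 hours of derepression.
3. Seal 2 mL per vial, replace 2.4 mL headspace with acetylene, and shake.
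4. Inject 100 µL at 15, 30 and 60 minutes, with the column near 60 °C. Record ethane too (inject 500 µL), though NifDK can also produce it here.
5. Calibrate from 1 to 1,000 ppm ethylene. Include medium-only, ammonium-repressed and wild-type controls, with the triple deletion as your negative.
6. Confirm that a 1:9 mixture of nifHDK-deleted parent to triple deletion clearly exceeds background, then assay four independent cultures per mutant.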